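One-day uptake measurements are used to forecast how much chromium cultured lung cells will hold after weeks of dosing. I read that the level can actually settle well below the first day's, despite fresh doses, for reasons unknown.

Early counts can mislead with yeast, too. Fluconazole plus cyclosporin A reduces Candida numbers over the first day, yet the cultures are growing again by the third, also without explanation. In both cases, a first encounter and a long acquaintance give different answers.

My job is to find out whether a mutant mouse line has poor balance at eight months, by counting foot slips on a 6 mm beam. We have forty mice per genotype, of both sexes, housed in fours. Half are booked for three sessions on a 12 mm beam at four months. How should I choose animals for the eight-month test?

Beam walking is my exposure, slips are my response, and the booked mice resemble the long-treated cultures. Here, though, I want the first response, and I have a candidate cause in learning. Practised mutants could catch up and be declared normal. On the rotarod, a few sessions on a different protocol, given to both genotypes, may erase a clear difference. For beams I can only suspect this.

I'll keep the unbooked half off all motor tests and make them the decisive comparison. Randomising which half gets booked, then testing everyone at eight months, will let me estimate the genotype-by-experience interaction. Any null from the practised half will be reported with its training history.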